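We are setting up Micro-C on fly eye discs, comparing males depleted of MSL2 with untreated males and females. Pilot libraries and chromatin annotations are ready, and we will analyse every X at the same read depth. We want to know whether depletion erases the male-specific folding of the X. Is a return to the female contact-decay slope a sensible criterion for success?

No, because depleted males still lack a paired X homolog, whichever nuclease or depth you use. An unpartnered fibre seems more pliable, favouring longer-range contacts, so its decay may stay shallower even with female-like chromatin. Simulate female-state X chains tethered together, then separate them, remove the tethers and rerun the dynamics. Simply discarding inter-homolog contacts misses the refolding. Add the unpaired-minus-paired slope difference over 50–375 kb to your female slope to set the target. Support is limited to one model, so test whether inactive regions retain a similar offset after depletion.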